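A proline puts a kink in a protein helix. Microscopists use that kink to stop the herpes protein gB from collapsing into its spent shape. Unfortunately, they get an open intermediate in place of the closed original, probably because the original needs a straight helix too.

Researchers studying Rev, an RNA-export protein from a horse virus, meet a similar surprise. A mutation chosen to prevent its copies from joining also misplaces them in the cell, so joining looks more essential than it is. In each case, a precise alteration reaches beyond its purpose.

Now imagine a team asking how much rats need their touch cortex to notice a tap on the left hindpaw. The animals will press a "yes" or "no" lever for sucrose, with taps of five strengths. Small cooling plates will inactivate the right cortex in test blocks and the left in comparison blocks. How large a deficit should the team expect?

Cooling, too, is chosen for one purpose but acts on tissue that may serve several. It is aimed at sensation, as the Rev mutation is aimed at joining, and it may also disturb the decision. In mice detecting whisker movements, silencing the side opposite the stimulus can encourage "no", and silencing the same side "yes", probably by tipping a contest between downstream circuits. The rats could therefore show an impressive gap while feeling the tap almost normally.

That is only a suspicion, since laboratories report mixed results and cooled rats may differ. To settle it, the team should cool right, left and both sides to matched temperatures, comparing each with uncooled blocks and including trials without a tap. Bias should appear as opposite changes in false "yes" answers that cancel when both plates are cold. If it cancels, the sensory deficit to report is the remaining loss in telling taps from blanks under bilateral cooling.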